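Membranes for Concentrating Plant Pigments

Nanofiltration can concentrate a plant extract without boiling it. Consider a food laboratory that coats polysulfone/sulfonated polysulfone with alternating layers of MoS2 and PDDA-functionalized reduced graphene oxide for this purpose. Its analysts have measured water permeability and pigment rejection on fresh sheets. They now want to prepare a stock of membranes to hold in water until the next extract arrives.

Such sheets should be partially dried before storage. Although uninterrupted wetness protects the pores, it can leave the coating free to lift off, opening paths for pigment. Heat each freshly rinsed sheet at 60 °C for 10 minutes, then place it in water. The support must retain moisture to remain permeable. With nanosheet spacers, roughly four fifths of the flow should survive. Because the adhesion benefit rests on limited visual observation, inspect soaked heated and unheated samples for loose film, and confirm that neutral-solute rejection persists after storage.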